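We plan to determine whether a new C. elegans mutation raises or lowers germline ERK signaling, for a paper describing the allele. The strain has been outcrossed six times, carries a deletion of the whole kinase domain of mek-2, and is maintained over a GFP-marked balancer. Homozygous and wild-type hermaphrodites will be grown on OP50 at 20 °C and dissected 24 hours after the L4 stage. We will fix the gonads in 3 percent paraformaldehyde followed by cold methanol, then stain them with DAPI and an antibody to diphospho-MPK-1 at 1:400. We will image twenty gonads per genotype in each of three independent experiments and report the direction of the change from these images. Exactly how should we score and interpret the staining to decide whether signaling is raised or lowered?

Your deletion should lower signaling, because MEK-2 is the kinase that phosphorylates MPK-1 at the two sites your antibody recognizes. It is worth considering whether anything could reverse or disguise that result.

Losing ERK output can relieve negative feedback and increase upstream Raf activity, but that activity still needs MEK-2 to reach MPK-1. Reduced phosphatase activity likewise cannot preserve phosphate that was never added. Maternal MEK-2 from the balanced mother might leave a trace of signal, but hardly an excess in an adult germline. A background mutation is unlikely after six outcrosses and would not readily replace the missing kinase anyway.

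The mutant gonads will probably arrest in pachytene and lack normal oocytes, so a dark proximal arm could simply reflect missing cells. However, wild-type gonads also stain in mid to late pachytene, and your DAPI channel lets you compare pachytene regions directly. Failed staining would be evident from the wild type processed alongside, and your fixation is appropriate for this epitope.

Your plan is therefore sound. Pick GFP-negative homozygotes, stain them in parallel with wild type, and image both at identical settings that do not saturate the wild-type signal. Using coded images, locate the pachytene region by DAPI, then score its diphospho-MPK-1 staining as strong, weak or undetectable relative to the normally dim distal end of the same gonad. Score proximal oocytes separately, recording them as absent rather than unstained when none have formed. Report the number of gonads in each category for each experiment, with representative images, and treat the three experiments as your replicates.

Call signaling lowered if mutant pachytene scores fall below wild type in all three experiments. Only a reproducible shift above wild type would count as raised. I expect clear pachytene and proximal oocyte staining in wild type and little or none in the mutant, and I am very confident of that direction.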